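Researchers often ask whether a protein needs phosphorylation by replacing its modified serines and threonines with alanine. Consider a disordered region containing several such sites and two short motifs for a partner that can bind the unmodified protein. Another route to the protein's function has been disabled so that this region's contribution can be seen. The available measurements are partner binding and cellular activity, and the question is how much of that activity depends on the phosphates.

Keep each motif's whole predicted footprint unchanged in the main mutant, and test sites within footprints separately, singly and combined. The reasoning starts with alanine changing the side chain as well as preventing phosphorylation. Partners contact side chains beyond their anchors, so flanking changes can cost affinity. For DYNLL1, allow at least five upstream residues and a small downstream margin; other partners need their own boundaries. These costs accumulate across motifs, and without a backup route, activity can fail while some binding remains. A joint decline therefore cannot establish that phosphate was required.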